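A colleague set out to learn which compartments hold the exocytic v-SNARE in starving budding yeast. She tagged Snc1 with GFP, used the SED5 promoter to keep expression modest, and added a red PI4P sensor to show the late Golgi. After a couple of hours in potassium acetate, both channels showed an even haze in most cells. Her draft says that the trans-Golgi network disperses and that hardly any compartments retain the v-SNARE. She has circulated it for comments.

Neither conclusion follows from these images. The larger problem is that Snc1 has been taken to speak for both paralogs. At modest expression it loses its foci in almost every acetate-starved cell, yet identically tagged Snc2 remains bright on a few enlarged puncta. The reason is unknown, and adding a second GFP to Snc1 will not help.

The red haze has its own explanation. Starvation lowers Golgi PI4P, so the sensor lets go even though the compartment persists. Clathrin would fail as well, and Sec7 would need checking.

She should repeat the experiment with a single GFP at the N-terminus of Snc2, integrated at its own locus under the same promoter. The sensor should be replaced by Drs2 carrying three C-terminal mCherry copies, since Drs2 spans the membrane. She should image growing, early-starved and late-starved cells, scoring the fraction with foci in each channel before testing overlap. Most starved cells should show one to three large Drs2 foci. The Snc1 strain is worth keeping for comparison, but its haze is no evidence that the protein is inactive.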